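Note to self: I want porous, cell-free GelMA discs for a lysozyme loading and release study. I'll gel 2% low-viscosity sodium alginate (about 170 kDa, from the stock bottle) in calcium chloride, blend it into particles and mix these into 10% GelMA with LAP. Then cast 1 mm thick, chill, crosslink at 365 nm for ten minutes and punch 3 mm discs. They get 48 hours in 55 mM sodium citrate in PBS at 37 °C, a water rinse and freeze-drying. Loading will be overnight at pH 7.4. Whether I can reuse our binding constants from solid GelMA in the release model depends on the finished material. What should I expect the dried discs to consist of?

Going into the wash, your discs will be a covalent GelMA network surrounding particles of calcium alginate. What they contain afterwards depends on what can both dissolve and get out.

The GelMA should stay. Ten minutes at 365 nm with LAP ought to cure a 1 mm layer at ordinary lamp intensities, and the warm wash should remove most uncrosslinked gelatin and initiator residues. Calcium should not be a problem either, since citrate is small and has ample time to penetrate and chelate it. Leftover buffer salts should largely go with a thorough water rinse.

Removing calcium, however, only turns the alginate gel into a solution of intact chains. At 170 kDa, these are stiff, expanded coils tens of nanometres across, while the mesh of cured 10% GelMA is probably nearer ten. The low viscosity label does not make them small enough, and two days in citrate will hardly shorten them. Particles that touch a surface, or connect to one, can drain, but enclosed particles should lose their polymer only slowly, although results on alginate retention differ between labs. The dried discs could therefore look convincingly porous while alginate still lines the cavities.

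The amount need not be large to matter. If particles make up 30% of the mixture, alginate starts at about 8% of the polymer mass. It carries a carboxylate on every sugar, giving far more negative charge per gram than GelMA, and lysozyme is strongly positive at pH 7.4. Salt will weaken that attraction, but I would still expect extra uptake and altered, probably slower, release.

Expect porous GelMA containing a substantial share of the original alginate, mostly as the sodium salt. I am fairly confident of retention, though the fraction is uncertain and this remains a prediction. Plan to fit new binding constants on the finished discs instead of reusing the solid GelMA values, and check retention once with a uronic acid assay on digested discs, using solid GelMA as the blank.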